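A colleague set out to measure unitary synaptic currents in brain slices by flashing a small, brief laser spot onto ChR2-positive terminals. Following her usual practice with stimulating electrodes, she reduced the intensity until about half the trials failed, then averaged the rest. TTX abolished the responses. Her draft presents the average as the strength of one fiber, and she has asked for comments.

The draft assumes that every success is a full-sized response. That is reasonable when an electrode sends a spike down an axon, but a dimly lit terminal can yield tardy, poorly timed events no bigger than minis. Her value may be only about 40% of the true one. TTX block does not exclude this, because release can require sodium channels and still be abnormal.

The essential revision is an energy series for each terminal, running upward from subthreshold with 80–100 trials per step and a detection window of at least 10 ms. She should examine success amplitude, failures, latency and jitter separately, then report the amplitude at the lowest energy where the first two plateau and timing is tight. Initial growth is not proof of a second fiber, though a subsequent step is suspect.

Her single-fiber claim should rest on the small spot. At working energy, displacements in 2 µm steps should extinguish the response within roughly one spot width.

This bias is not established everywhere, and reports conflict. The series, alongside miniature and electrical amplitudes, will show whether she has it.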